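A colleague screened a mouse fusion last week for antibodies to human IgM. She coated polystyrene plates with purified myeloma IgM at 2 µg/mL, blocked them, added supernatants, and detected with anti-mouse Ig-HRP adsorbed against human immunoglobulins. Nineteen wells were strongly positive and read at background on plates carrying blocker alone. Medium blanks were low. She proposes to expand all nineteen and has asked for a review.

Her reading is sound, and she should expand them. Strong signals in such screens become suspect when the antigen is held by anti-human IgM capture serum, which can also grab mouse IgM of any specificity and present it to the conjugate. Her antigen sits directly on the plastic, so there is no capture serum to do that, and a second, IgG-selective detector is unnecessary. Anti-mouse Ig suits this plate and also finds genuine IgM-class binders. She can go on to routine subcloning, isotyping and specificity testing.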